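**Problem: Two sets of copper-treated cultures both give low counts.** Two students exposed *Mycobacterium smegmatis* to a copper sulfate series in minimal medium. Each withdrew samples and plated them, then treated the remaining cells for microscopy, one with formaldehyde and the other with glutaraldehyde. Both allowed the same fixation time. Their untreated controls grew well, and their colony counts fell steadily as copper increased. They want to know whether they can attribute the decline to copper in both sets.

An aldehyde's effect on copper survival can reverse depending on when living cells meet it. In *M. tuberculosis*, methylglyoxal sensitizes when added with copper but appears protective beforehand, while para-hydroxybenzaldehyde sensitizes a day ahead but appears protective alongside copper. A shared schedule can therefore mislead when aldehydes precede or accompany the metal.

Here, the samples were plated before either fixative was added, so the counted cells never met them. Attribute the decline to copper. Divide each count by its untreated control and plot survival against dose as usual.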